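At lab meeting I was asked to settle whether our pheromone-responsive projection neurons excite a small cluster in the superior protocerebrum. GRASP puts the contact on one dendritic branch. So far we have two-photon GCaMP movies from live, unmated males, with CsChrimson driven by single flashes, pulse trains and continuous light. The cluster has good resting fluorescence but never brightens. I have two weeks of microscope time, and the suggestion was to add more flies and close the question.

More flies in the same saline could just give me a very consistent false negative. Healthy cells can be inhibited so strongly that none of these light patterns produces visible calcium. My microscope time should go toward removing that inhibition.

I'll locate the contacted branch and run four 5 s trains, 20 s apart, using 10 ms pulses at 40 Hz. Next comes a 15 minute soak in 150 µM picrotoxin plus 50 µM CGP54626, followed by the same trains with the blockers still on. I'll include 300 µM picrotoxin with the same CGP54626 dose, since the recipe rests on one connection and ours may need more. I must stay on the dendrites, because axons could leave the answer ambiguous.

A disinhibited brain is active by itself, so brightening alone proves little. I'll put retinal-free brothers through the same baths and require a signal that follows stimulus timing and is missing in them.

Such a signal, shown beside the untreated traces, would support a working but suppressed pathway. It wouldn't establish a direct synapse or tell me where the inhibition acts. Further silence would leave the question open.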